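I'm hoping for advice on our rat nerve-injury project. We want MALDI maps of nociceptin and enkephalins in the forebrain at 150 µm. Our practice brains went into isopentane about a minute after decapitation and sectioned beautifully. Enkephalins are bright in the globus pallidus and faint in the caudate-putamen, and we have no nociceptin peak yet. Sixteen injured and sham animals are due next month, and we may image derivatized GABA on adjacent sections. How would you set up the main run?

Change the collection before you adjust the spectrometer: heat-stabilize each brain, and freeze it afterward. Your pattern is typical of postmortem proteolysis. Isopentane leaves peptidases capable of working, and they probably attack again on the slide. Pallidal enkephalin remains visible, while the caudate-putamen signal and nociceptin can be lost. Please don't take the practice images as evidence that either is absent.

For every rat, do the following.

1. Confirm that a conductive heat stabilizer reads 95 °C before decapitation.
2. Move the whole brain directly from skull to holder, with no freezing in between.
3. Remove the air to improve thermal contact, and pick the program that preserves structure in fresh tissue.
4. Have the heat on within your present one-minute window, using a timer to match injured and sham rats.
5. Wait out the cycle, whose length depends on thickness. Stopping early can leave active enzymes in the middle.
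6. Freeze the tissue and transfer it to −80 °C.

Rehearse on spare animals alongside snap-frozen ones. Within each region, take substance P(1–9) intensity over that of full-length substance P. Look for the fragment to weaken as the full-length peptide strengthens, which a simple sensitivity increase would not produce. Many intact peptides should improve around two- to sixfold, and nociceptin may well emerge, although the evidence is too slim to promise a figure for any one target.

Your sections will look less beautiful, with some drying, small cavities and a little dorsoventral compression. At 150 µm, the maps should remain sound, without noticeable peptide spreading.

Scale the peptide data by root mean square. For GABA in heated sections, that leaves suppression artifacts, so spray on a deuterated standard with matching derivatization chemistry and divide by its signal. Expect GABA to read lower than in unheated brains, where it probably accumulates after death.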